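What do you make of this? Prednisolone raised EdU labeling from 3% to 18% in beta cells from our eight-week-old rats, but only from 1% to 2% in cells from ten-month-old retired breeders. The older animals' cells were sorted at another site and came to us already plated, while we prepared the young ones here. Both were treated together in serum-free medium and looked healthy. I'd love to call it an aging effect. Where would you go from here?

First ask when the older cells were plated. Purified rat beta cells in serum-free culture can respond to glucocorticoids started by day 3 yet fail by day 6, while still looking healthy. If shipping delayed their first dose that long, the result is inconclusive.

Aging is plausible, since beta cell replication falls with age, but here age is completely confounded with preparation. Sorting, coating, density and transport could also blunt the response. Breeding history and sex may differ too.

I'd get older rats in and isolate both ages side by side, dosing the day after plating, matched for strain and sex, with at least three independent preparations each and ideally unbred animals. If that's impossible, have the other site prepare both ages and start dosing before shipping. A quick test is to dose young cells on day 1 or after the shipped cells' delay, with equal exposure and matched vehicles. Losing the response with delay would implicate timing.

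Include a prednisolone dose range, a later EdU window in case old cells are just slower, and Fkbp5 induction to check receptor signaling. If the gap persists, you can call it age-related.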